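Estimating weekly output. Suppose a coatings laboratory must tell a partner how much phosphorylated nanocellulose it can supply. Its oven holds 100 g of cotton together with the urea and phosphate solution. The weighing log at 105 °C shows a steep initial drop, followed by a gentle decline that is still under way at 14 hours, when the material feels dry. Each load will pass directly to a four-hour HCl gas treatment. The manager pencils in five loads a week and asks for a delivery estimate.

Output depends on the true curing time. The continuing decline indicates that urea is still decomposing, and unwashed material taken now would blacken instantly and permanently in room-temperature HCl, however clean it looked. Each load must stay until urea and its labile products are spent and its mass levels near the starting dry solids less the urea. Budget about 72 hours, confirming by weight because loading affects the time. That permits two loads weekly. At a yield of roughly 70%, the provisional estimate is 2 × 100 × 0.7, or 140 g.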